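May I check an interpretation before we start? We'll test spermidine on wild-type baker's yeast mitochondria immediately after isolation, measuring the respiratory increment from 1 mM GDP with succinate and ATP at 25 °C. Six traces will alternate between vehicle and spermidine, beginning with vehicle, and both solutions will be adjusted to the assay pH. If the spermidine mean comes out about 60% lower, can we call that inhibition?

A pH shift from the amine would be the standard objection, but your matched solutions remove it. My concern is that only one group contains the preparation's very first measurement. Alternation shares out slow aging fairly well, but it cannot divide a one-off event between two groups.

In these mitochondria, the first exposure of an aliquot to GDP after isolation can raise respiration about 2.3-fold, whereas later aliquots manage about 1.25-fold for hours. That makes the first increment about five times the others. In relative units, your controls would be 5, 1 and 1, and an inactive treatment would give 1, 1 and 1. The difference is nearly 60%, so your supposed result is just what no effect would look like.

To make the test informative, commit now to reporting an initial untreated GDP trace on its own. Follow it, 15–30 minutes later, with vehicle runs until two consecutive increments are within your ordinary repeatability. Don't substitute a fixed delay, because it isn't known whether time alone produces the drop. Then begin the balanced series of vehicle and spermidine traces, adding a vehicle run at the end. Claim inhibition only if spermidine falls convincingly below those plateau controls and the final vehicle response has held.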